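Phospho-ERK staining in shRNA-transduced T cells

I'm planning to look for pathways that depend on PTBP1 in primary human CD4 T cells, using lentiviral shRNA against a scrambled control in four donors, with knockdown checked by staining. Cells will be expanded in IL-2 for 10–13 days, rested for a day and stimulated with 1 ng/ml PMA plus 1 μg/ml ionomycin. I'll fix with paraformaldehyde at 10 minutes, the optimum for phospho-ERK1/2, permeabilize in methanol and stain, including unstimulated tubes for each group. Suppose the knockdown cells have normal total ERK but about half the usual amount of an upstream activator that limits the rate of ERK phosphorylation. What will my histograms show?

PMA activates ERK through RasGRP and PKC, then Ras, Raf and MEK. Could it drive both groups to a ceiling and hide the deficit? That would require spare pathway capacity, but your activator is rate-limiting and 1 ng/ml is a low dose. At 10 minutes, phospho-ERK reflects phosphorylation competing with continuing dephosphorylation, so slower activation should lower the signal despite normal total ERK.

The unstimulated histograms should be low and largely overlapping. Both should move right on stimulation, but the knockdown less so, with a lower median, though not necessarily half. Because ERK responses in T cells can be switch-like, this may appear as fewer cells in the bright peak.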